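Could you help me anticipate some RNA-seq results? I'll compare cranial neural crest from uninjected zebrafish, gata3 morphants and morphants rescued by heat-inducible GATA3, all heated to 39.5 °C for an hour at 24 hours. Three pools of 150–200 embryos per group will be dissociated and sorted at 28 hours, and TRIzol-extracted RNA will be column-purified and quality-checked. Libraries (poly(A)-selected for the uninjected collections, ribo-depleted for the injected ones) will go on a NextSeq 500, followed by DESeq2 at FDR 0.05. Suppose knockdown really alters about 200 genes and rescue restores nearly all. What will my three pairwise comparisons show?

The detail that matters most is that library chemistry follows your groups. Poly(A) selection and ribosomal depletion sample different RNA populations. Depleted libraries retain replication-dependent histone mRNAs, many non-coding RNAs and unspliced transcripts, while poly(A) libraries are sensitive to tail length and can under-represent long transcripts. These differences are reproducible, often several-fold, and far larger for some RNAs. They would need to be smaller than the variation among your pools to go unnoticed, and pooling 150–200 embryos makes that variation small.

DESeq2's size factors cannot remove gene-specific biases. Adding library type to the model will not help either, because it is completely confounded with being uninjected. Injection effects fall along the same divide, although they are probably smaller.

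I would expect uninjected versus morphant to give a greatly inflated list, roughly thousands of genes, with your 200 buried among them. Uninjected versus rescued will give a similarly large, heavily overlapping list, making a successful rescue look like a failure. The first principal component will probably separate uninjected samples from both injected groups. Morphant versus rescued is the only matched comparison and should give much the shortest list: the detectable share of the 200, plus any effects of GATA3 overexpression.

Make all nine libraries by one method, with groups balanced across preparation batches. If they already exist, remake the uninjected libraries by ribo-depletion from leftover RNA. Otherwise, rely on morphant versus rescued, and check restoration to normal levels by RT-qPCR on identically prepared RNA.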